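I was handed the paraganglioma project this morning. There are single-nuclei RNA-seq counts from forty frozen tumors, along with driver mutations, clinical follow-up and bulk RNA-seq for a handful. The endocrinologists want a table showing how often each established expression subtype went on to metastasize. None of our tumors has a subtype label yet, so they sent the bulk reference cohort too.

My table depends on the labels, so I must first decide which nuclei represent each tumor. Adding them all is tempting because the reference is whole tissue. But the recovered mixture depends on the piece cut and on which nuclei survived. A tumor yielding many normal nuclei could land beside the wrong references, putting its outcome in the wrong row.

I will identify neoplastic nuclei using chromaffin markers and inferred copy number, then sum only their raw counts. Immune, stromal, adjacent normal and diploid sustentacular cells stay out. After quantile normalization and a platform correction that accounts for genotype, I will project into the fixed reference embedding and take labels from neighbors.

Other groups have had mixed results with this choice, so I will also run all-nuclei sums and see which version better matches our bulk pairs. Unless that check says otherwise, the neoplastic call wins disagreements. Tumors with few neoplastic nuclei stay unassigned if resampling changes their labels. Only then will I count metastases per subtype.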